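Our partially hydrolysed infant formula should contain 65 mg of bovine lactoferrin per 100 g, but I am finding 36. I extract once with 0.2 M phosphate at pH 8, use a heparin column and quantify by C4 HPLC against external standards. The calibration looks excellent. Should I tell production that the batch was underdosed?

Check for assay losses first. That buffer usually serves dairy products well, but recovery from hydrolysed formula differs greatly between laboratories, and nobody has established why.

Spike your powder with 65 mg/100 g and extract spiked and unspiked portions twice in warm phosphate. Percentage recovery is 100 × (spiked − unspiked) / 65. If it falls below 90%, switch to pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together, keeping two or three extractions. Support for this remedy is limited, so repeat the spike before contacting production.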